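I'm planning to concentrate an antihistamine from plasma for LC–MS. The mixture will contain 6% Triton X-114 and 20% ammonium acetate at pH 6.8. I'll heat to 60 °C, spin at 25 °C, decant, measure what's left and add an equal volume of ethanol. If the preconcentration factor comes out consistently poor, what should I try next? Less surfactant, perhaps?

Before changing the chemistry, consider where that factor comes from. You divide by the volume of a leftover, assuming that it is all one material. A bulk measurement can't tell its contributors apart, so any unrecognised one gets booked as the target. People who weigh single cells meet this when swelling at the start of division, possibly through ion uptake, adds mass that looks like biosynthesis.

Your unrecognised contributor would be salty water. It would raise the apparent extract volume, lower the factor and leave you blaming the surfactant. If it matched the true extract in volume, your factor would halve, and replicates could still agree beautifully.

There is a specific reason to expect it. With 20–30% ammonium acetate, this plasma mixture can form three layers, with the surfactant in the middle, and decanting takes away only the upper aqueous one. So look for the viscous band in a fresh tube. Pour off the liquid above it, lower a microsyringe to the bottom, and slowly draw out the liquid beneath. Re-spin to check for more, then measure the surfactant phase and add your ethanol.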